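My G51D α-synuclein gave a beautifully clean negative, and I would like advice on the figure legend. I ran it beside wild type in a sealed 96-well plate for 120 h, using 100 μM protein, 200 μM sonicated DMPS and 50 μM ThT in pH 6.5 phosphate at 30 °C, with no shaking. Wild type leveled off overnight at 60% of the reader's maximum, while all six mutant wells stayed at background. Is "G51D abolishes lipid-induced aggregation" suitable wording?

You can only claim that nothing was detected by 120 h. G51D can look inert for roughly 200 h and then climb to around fifty times the wild-type level, which would also saturate your reader. Rerun with the gain lowered until wild type occupies less than 1% of the range. Program 600 h and never stop before 400 h, however flat things look. Even that may not capture completion. ThT can miss structural changes, so record circular dichroism at the start and reserve wells for spectra and electron microscopy at 200, 400 and 600 h.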